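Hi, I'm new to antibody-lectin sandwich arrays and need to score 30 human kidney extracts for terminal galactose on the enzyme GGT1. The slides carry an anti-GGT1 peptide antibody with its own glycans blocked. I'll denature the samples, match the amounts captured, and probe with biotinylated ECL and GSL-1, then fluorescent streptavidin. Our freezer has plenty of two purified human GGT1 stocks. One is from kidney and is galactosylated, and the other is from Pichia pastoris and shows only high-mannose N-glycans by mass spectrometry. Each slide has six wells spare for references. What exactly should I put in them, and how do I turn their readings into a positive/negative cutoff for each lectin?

The obvious layout uses kidney GGT1 as the positive and Pichia GGT1 as the negative, and its weak point is that the negative alone sets every call. Several other concerns are already handled. Blocking the antibody's glycans removes the main competing lectin target, denaturation suits a peptide antibody and strips away most binding partners, and matching capture stops abundance from masquerading as glycosylation.

The Pichia protein should lack galactose, but that does not establish that it gives the right background. These lectins bind single sugars weakly, around the 0.1 to 1 millimolar range, and are applied at roughly a thousandth of that or less. Signal therefore depends on multivalent binding to a crowded spot, where weak unintended contacts can also count. Yeast GGT1 presents dense mannose, and an N-glycan analysis says nothing about O-linked sugars. It may well read blank, but any binding would raise your cutoff and turn weak positives into negatives.

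A closer baseline is the kidney stock with its N-glycans removed. You have plenty, you are denaturing anyway, and the peptide epitope should survive PNGase F. Removal also gives a visible gel shift, whereas galactosidase digestion is hard to verify. With only six wells, most should go to this baseline, and its scatter should be pooled across slides.

The lectins are not interchangeable either. ECL recognises terminal beta-linked galactose, while GSL-1 recognises alpha-linked galactose and GalNAc. Human galactosylated GGT1 can legitimately lack the latter, so a silent GSL-1 reference cannot validate negative calls.

Use four wells of PNGase F-treated kidney GGT1, with digestion confirmed by gel shift, and two of mock-treated kidney GGT1, all denatured and capture-matched to your samples. Omit Pichia, whose background is an unproven risk. For each lectin, call positive above that slide's treated mean plus three pooled standard deviations. Report negatives only if the mock-treated reference clears that cutoff. I am fairly confident for ECL, but less so for GSL-1.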